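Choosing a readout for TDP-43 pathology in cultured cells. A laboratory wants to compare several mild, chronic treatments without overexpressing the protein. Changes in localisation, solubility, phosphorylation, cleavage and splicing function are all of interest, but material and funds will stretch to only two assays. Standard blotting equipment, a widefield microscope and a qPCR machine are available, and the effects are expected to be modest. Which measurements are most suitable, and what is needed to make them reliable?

The best pair is RT-qPCR for TDP-43-dependent splicing and immunofluorescence for localisation. Both need little material and can detect modest changes, whereas phosphorylated, cleaved and insoluble TDP-43 are often barely detectable after mild treatments at endogenous levels.

For splicing, measure cryptic exon inclusion in STMN2 and UNC13A in human neuronal cells, or HDGFL2 in other human lines. These events are not conserved in mice, where Sort1 exon 17b is an option. Use junction-spanning primers with verified efficiency, DNase-treated RNA and two stable reference genes, and measure the normal transcript too. A partial TDP-43 knockdown provides the positive control and shows how small a loss is detectable.

For localisation, fix in 4% paraformaldehyde for 15 minutes and stain for TDP-43, DNA and a cell body marker. Widefield imaging at 40× is adequate with fixed exposures and background subtraction. Use CellProfiler to measure nuclear intensity and the nuclear to cytoplasmic ratio in a few hundred cells per condition. An hour in 0.4 M sorbitol is a useful positive control.

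Run at least four independent cultures, treating each culture as the replicate, and match cell density and record cell counts, since toxicity distorts both readouts. If aggregation is the central hypothesis, replace imaging with a RIPA and urea solubility blot, which can also reveal fragments. For the soluble 35 kDa fragment, start with Abcam ab57105, as Proteintech 10782-2-AP can miss it at basal levels. This varies between labs, so first check that the band is measurable in untreated cells.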